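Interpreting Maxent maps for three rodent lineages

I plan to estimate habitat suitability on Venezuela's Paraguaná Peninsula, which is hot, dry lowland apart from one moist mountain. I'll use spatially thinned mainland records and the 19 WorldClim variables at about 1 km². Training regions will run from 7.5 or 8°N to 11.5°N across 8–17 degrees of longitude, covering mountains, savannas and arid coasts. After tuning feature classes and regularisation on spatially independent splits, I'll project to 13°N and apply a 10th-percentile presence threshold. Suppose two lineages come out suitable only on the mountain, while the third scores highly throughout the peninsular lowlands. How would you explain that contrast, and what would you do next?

High lowland scores could either be learned from mainland records or arise from extrapolation. If Paraguaná were much hotter or drier than the training regions, the result could depend on whether response curves were clamped. However, those regions already include arid coasts close to the peninsula, and projecting farther north does not itself create a new climate. A few variables may slightly exceed their training ranges, but that is unlikely to make the entire lowland highly suitable.

The likelier explanation is that the third lineage has mainland records in hot, dry grid cells, while the other two are recorded mainly in cooler or wetter ones. Enough such records would shape the model and survive the tenth-percentile cutoff.

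What those records mean biologically needs some care. They could represent animals living in dry scrub, or animals confined to streamside forest that 1 km climate data cannot distinguish from scrub. This matters little for a known dry-country lineage, but would be the leading explanation for a moist-forest specialist.

The contrast therefore most likely reflects differences in the climates assigned to each lineage's records, with clamping playing little part. The next step is to identify the third lineage's driest mainland localities and read their habitat descriptions. Captures in scrub would support broader tolerance and potentially suitable lowlands. If they come from moist patches, refit without them, expecting suitability to contract towards the mountain. An environmental similarity map and a projection with clamping switched on and off offer quick confirmation, and should leave the contrast essentially intact.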